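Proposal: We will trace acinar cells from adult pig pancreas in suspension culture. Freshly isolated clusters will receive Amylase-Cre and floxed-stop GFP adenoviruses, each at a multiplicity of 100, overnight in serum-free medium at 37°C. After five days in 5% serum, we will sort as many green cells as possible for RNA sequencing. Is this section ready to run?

Review: The plan leaves its starting material unstabilised for many hours and assumes that it will be the same material afterwards. Anything able to change goes on changing through a slow step, so the original form dwindles. Chemists can meet this when growing crystals: over weeks in wet solvent, a normally stable fluorinated group occasionally becomes an acid, and they harvest a different compound.

Here the perishable thing is acinar identity. Warm human acinar cells quickly turn duct-like and shut down the amylase promoter while the vectors are still arriving. If pig cells do likewise, many will never make Cre, and you will discard true acinar descendants as unlabelled.

In human cells, cold preserves identity while allowing adenoviral transduction, and a cold night labels nearly 30%, more than a warm one. That is only a lead for pig tissue, so split one isolate first. Transduce half as proposed and half overnight at 4°C, then wash both and culture at 37°C for five days. Include constitutive GFP adenovirus at each temperature to check delivery. Count green cells per nucleus, and adopt the cold exposure if it labels more.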